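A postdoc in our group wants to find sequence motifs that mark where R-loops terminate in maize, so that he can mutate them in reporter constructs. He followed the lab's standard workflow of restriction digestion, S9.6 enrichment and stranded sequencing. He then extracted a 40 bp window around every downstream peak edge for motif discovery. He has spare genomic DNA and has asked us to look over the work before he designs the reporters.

His windows will mostly center on restriction sites, so the search risks rediscovering his enzymes' recognition sequences. He needs new endpoints first. The spare DNA should receive mung bean nuclease, at 5 U in 100 µl for an overnight digest at 37 °C, followed by purification, sonication, enrichment and sequencing. This strips the displaced strand and cuts at junctions, leaving most hybrids available for capture. Swapping in S1 could move the windows off the true ends again. He should recenter on read-start pileups, checking a synthetic junction because fine positional accuracy is only lightly validated.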